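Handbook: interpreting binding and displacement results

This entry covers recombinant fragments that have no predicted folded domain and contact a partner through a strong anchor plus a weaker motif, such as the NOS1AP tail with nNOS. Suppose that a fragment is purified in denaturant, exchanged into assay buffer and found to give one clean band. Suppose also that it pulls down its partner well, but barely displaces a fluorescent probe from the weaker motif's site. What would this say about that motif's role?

It would not yet show that the motif is unimportant. His-TAT-NOS1AP[400–506] from a denaturing protocol competes for the nNOS PDZ pocket about thirtyfold more weakly than native material, while losing only about threefold in a no-wash pulldown. For other fragments, treat this as a risk to check.

1. Prepare the same construct natively, copying a working protocol with lysozyme-based lysis. This reference matters most, because it shows what the sequence can do without the denaturing procedure.

2. Measure the probe's dissociation constant with the current batch of partner. The competition fit depends on this value.

3. Titrate both preparations in one buffer at matched soluble concentrations, and read fluorescence polarization. For nNOS, use 1 µM fluorescein-labelled pocket probe and 4 µM His-nNOS[1–155]. Displacement reports on the pocket itself, whereas a pulldown can succeed through the anchor alone.

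4. Fit each competition constant, Kc, and compare the two. Native His-TAT-NOS1AP[400–506] should be near 1 µM. Do not use the overall dissociation constant as the pass mark, since a Kc above it does not itself indicate damage.

5. Interpret the comparison. Much weaker competition by the denatured batch points to the preparation. Similarly weak competition by both suggests a property of the construct, provided that unlabelled probe peptide displaces the probe normally.

6. Confirm the denatured product's intact mass, because a gel can miss a clipped or modified end. A correct mass does not exclude lost local structure or burial of the motif in oligomers.

7. If you need to know whether denaturation itself is responsible, denature half of a native batch, mock-treat the rest and repeat step 3. The original protocols may also differ in lysis and buffers.

8. Draw conclusions about the motif from native material, and accept future batches on their occupancy of its site.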